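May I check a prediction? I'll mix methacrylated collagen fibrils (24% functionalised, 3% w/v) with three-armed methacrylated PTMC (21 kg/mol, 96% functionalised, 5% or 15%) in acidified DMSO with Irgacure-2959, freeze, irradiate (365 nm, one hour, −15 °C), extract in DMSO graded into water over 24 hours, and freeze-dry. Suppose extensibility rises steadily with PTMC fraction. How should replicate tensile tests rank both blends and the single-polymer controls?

On the feed ratios, your blends are about 63% and 83% PTMC by polymer mass, so extensibility should climb from collagen through the 5% and 15% blends to pure PTMC.

Could extraction scramble that by removing one component? PTMC is the soluble one, but with three arms at 96% functionalisation, almost every molecule has several chances to join the network, and freezing concentrates it before curing. The collagen is fibrillar and carries many methacrylates, so it should mostly stay put as well. Even losing a fifth of the PTMC would leave the blends at about 57% and 80%. To make them equal, the 15% blend would have to lose two-thirds of its PTMC while the 5% blend lost none, and I see no reason for that under the same cure.

So your prediction holds. Tested in the same hydration state, mean elongation at break should rank pure PTMC highest, then the 15% blend, then the 5% blend, and collagen alone lowest, though individual specimens from neighbouring groups may overlap.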